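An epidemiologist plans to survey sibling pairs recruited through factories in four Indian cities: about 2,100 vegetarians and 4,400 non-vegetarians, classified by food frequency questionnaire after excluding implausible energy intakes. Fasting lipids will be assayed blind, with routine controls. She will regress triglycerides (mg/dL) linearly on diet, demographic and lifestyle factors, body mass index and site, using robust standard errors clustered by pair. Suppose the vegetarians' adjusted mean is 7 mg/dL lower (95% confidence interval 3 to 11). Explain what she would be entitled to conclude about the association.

Triglycerides are strongly right-skewed, so the first question is whether a linear model on the raw scale gives a trustworthy interval. With a rough standard deviation of 75 mg/dL, the standard error of the difference is 75 × √(1/2,100 + 1/4,400), or about 2 mg/dL, which matches the reported margin of 4. Inference depends on the estimated difference being approximately normal, and thousands of people per group are ample for that despite the skew. The clustered robust errors accommodate unequal variances and resemblance between siblings.

A few extreme values could still pull a mean or exceed the assay's range. One non-vegetarian at 1,000 mg/dL raises that group's mean by about 0.2 mg/dL, so roughly 35 such people, beyond the proportion among vegetarians, would be needed to generate the whole difference. Values that high are rare enough to make this unlikely. Enzymatic assays are typically linear to somewhere near that level, and clipping a handful of results would move the estimate by only fractions of a unit.

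Incomplete fasting also deserves sizing, since triglycerides take hours to clear after a meal. If recent eating adds roughly 30 mg/dL, undeclared non-fasting would have to be over 20 percentage points commoner among non-vegetarians to explain the gap. Nothing suggests such an imbalance under a shared protocol with adjustment for site.

She is entitled to conclude that, in this population, vegetarian diet is associated with modestly lower mean fasting triglycerides, by about 7 mg/dL (0.08 mmol/L), with 3 to 11 mg/dL compatible with the data, among people alike in the adjusted factors. This is a difference in arithmetic means at a given body mass index, so it excludes any part of the association operating through weight. The association stands, although a cross-sectional survey cannot establish that changing diet would produce that reduction.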